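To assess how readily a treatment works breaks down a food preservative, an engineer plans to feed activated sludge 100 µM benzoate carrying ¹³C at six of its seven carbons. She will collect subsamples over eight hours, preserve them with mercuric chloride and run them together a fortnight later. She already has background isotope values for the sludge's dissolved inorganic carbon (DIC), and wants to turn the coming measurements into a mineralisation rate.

Follow the label from the flask to the instrument. By the moment of sampling, labelled benzoate has dropped from S₀ to Sₜ, and its tagged carbon has been shared out:

6(S₀ − Sₜ) = label respired + label in cells and other products.

Neither term is negative. Defining E as [DIC] × (observed ¹³C atom fraction − background atom fraction), we obtain E ≤ 6(S₀ − Sₜ).

However, each vial also carries 6Sₜ of unused label into storage. Organic matter can bind mercury, and even heavy dosing may leave cells active, although how often and why fixation fails is unsettled. Survivors raise E, and a simple time plot credits their work to the flask.

The engineer must therefore capture Sₜ separately. At time zero and each later sampling, she should freeze an unpoisoned aliquot straight away and later assay its labelled benzoate. Vials breaking the inequality by more than the combined analytical error are reported and dropped before regression.

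Growth leaves slack in this bound, so minor failures can hide. She can test her dose beforehand by adding label to poisoned sludge liquor and comparing immediate readings with fortnight-old ones. A rise calls for better fixation or shorter storage.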